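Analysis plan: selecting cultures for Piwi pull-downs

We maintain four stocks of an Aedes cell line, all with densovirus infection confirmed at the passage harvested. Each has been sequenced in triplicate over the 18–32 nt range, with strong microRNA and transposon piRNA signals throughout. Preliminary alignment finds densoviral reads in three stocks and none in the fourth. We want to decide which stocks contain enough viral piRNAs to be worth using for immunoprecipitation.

A hurried ranking by raw viral counts would favor the deepest libraries and mix siRNAs with piRNAs, so we will normalize the counts and separate them by length.

An empty viral profile misleads when it is taken to mean that cells are uninfected, because densovirus can persist without yielding small RNAs. Here, infection is already established in all four stocks, and the small RNAs themselves are what we need to measure. The libraries answer that question, and no further infection assay is planned.

We will trim adapters, align reads to the host and viral genomes, and count viral reads of 18–23 nt and 24–32 nt separately. For each class, abundance will be the viral count divided by all mapped reads, multiplied by one million. We will plot coverage by position and strand and check that replicates agree.

Stocks with the most abundant and consistent 24–32 nt signal will go forward. If the fourth remains empty, we will report it as "infected; no viral small RNAs detected" and leave it out.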